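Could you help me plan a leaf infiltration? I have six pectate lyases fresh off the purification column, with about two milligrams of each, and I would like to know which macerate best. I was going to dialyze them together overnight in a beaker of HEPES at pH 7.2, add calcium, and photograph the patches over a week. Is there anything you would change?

Hold off on that dialysis. Pectate lyases can differ in optimum by several pH units, so your single beaker could make an excellent macerator look inert.

First, desalt a little of each and assay it on polygalacturonate with calcium, reading 235 nm across pH 3.8 to 10. Then give each enzyme a phosphate-free dialysis buffer at the pH where it runs fastest and remains stable. Save those final dialysates. Infiltrate at matched protein and calcium, placing each enzyme next to its own dialysate to reveal buffer injury. Rank the softening beyond that control, quoting each pH.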